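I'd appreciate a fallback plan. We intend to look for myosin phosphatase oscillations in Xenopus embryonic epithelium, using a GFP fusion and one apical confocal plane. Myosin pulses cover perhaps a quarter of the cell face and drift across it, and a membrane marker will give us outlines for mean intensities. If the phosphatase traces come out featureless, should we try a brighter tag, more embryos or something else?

Before changing the experiment, consider how much more than the pulse each outline contains. When one part of a summed signal rises while another falls, little survives, however good the detector. Recordings from the cochlea suffer from this: adjacent hair cells can each produce a healthy current, yet be so out of phase that the electrode picks up almost nothing.

Your outline is that electrode, and the pulse and its surroundings could be the opposing sources. In Drosophila follicle cells they are, because phosphatase shifts toward the myosin-rich patch while its overall basal level holds nearly steady. I can only suspect this in frogs, but if it applies, brighter tags would give you a cleaner flat line.

Go back to the same movies first. Place a small region within the myosin patch's half-maximum contour, clear of junctions, without consulting the GFP channel. Since your pulses drift, move it along the pulse's track, but don't reselect the brightest pixels in each frame. Compare its bleach-corrected trace with the whole-cell mean, and use an inert fluorophore to check for contraction and focus artifacts. If the phosphatase redistributes, the region should brighten with each pulse while its surroundings dim.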